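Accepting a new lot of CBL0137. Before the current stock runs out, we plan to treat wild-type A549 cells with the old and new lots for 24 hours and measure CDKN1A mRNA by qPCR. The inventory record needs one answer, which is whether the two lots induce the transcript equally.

1. Use the wild-type cells alone. CBL0137 can induce p53 targets largely without p53, with findings varying by lab, so crediting p53 would require checking matched deficient cells. A lot comparison holds whichever factor drives the gene.
2. Run vehicle and identical, closely spaced dilutions of both lots together, because a single dose can conceal a potency difference.
3. Normalize to stable reference genes and repeat on separate days to gauge ordinary variation.
4. Accept the new lot if the CDKN1A curves agree within a tolerance set beforehand.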